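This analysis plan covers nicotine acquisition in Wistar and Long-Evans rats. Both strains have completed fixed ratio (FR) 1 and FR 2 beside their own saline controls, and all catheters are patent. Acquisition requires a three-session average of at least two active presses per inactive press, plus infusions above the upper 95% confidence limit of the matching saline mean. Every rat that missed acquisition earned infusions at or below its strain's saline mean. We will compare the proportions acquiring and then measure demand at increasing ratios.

Classification at FR 2 can mislead when some rats take substantial drug while pressing both levers alike. Such animals may discriminate once infusions become expensive, so they should continue into escalation, and dropping them can inflate a strain difference. Here, every unsuccessful rat took no more than the saline average. None failed on lever preference alone, so we will use the ordinary FR 2 classification.

1. Rats meeting both criteria will be counted as acquirers and will proceed to demand testing.
2. The remaining rats will stop after FR 2 and stay in the denominator as non-acquirers.
3. We will give each strain's proportion after FR 1 and FR 2, with confidence intervals, and compare the FR 2 proportions by Fisher's exact test.
4. Training intake will be compared in all nicotine rats and again in acquirers only.

A table will show which criteria each non-acquirer missed, so readers can verify the basis for stopping. We will also score the saline rats against both criteria to estimate how often an animal passes without nicotine.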